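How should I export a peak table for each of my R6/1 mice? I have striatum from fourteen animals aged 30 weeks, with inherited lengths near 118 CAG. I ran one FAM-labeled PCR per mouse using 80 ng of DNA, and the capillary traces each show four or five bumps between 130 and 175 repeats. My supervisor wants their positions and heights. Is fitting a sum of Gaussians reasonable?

Gaussians are fine, but go back to the bench first. Bumps in that region can change position and height between PCRs of the same DNA, and the errors from fitting one trace miss that variation. Your 80 ng supplies over 10,000 genomes, but possibly far fewer amplify. This has not been widely characterized, so measure it with about eight reactions on a few samples.

Then run at least three to five fresh PCRs for each of the fourteen mice. Reinjections do not count. If the pilot standard deviation is s and you want a standard error d, use (s/d)² reactions when that is larger.

Normalize each trace by its area and fit the envelope until about 98% is explained, using early tail DNA for baseline width. Match peaks with a tolerance well under their spacing. Each row of your table should give mean position, height and area, their standard deviations, and the number of reactions containing that peak.

Flag bumps that are sporadic or disappear on averaging. If little remains, give your supervisor each mouse's averaged distribution and expanded fraction.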